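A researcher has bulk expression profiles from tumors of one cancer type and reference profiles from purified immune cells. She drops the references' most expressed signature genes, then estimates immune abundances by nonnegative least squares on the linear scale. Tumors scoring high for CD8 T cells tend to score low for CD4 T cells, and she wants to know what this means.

**What should she suspect?**

A Pearson r ≤ -0.3 may be an artifact. Genes extremely expressed in tumors survive reference trimming, dominate squared error, and push shared T cell signal toward one subset.

**What should she do before interpreting or merging the subsets?**

She should find each tumor's most expressed remaining signature gene, remove their union from all tumors and references, and refit, repeating until r exceeds -0.3.

**Does crossing that threshold validate the estimates?**

No, the heuristic stopping rule selected that value. She should confirm that discriminating markers remain and compare with subset staining.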